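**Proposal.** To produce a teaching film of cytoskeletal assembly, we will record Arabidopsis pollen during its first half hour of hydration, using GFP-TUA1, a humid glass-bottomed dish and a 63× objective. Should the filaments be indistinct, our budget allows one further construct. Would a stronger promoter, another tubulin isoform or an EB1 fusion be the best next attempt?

**Review.** All three fallbacks assume that a marker successful elsewhere needs only adjustment in this cell. But visibility depends on contrast between bound and free label, and supplying more of a poorly localised protein may just brighten the background. Here you could spend your last construct on a second film of evenly glowing grains.

Tubulin fusions can stay diffuse in Arabidopsis grains across isoforms and promoters, for reasons still undetermined, and EB1 fusions can fare just as badly. Other groups' experience is mixed, so check your first line against anti-β-tubulin staining.

If it misses stained arrays, spend the money on LAT52::mEGFP-MBD, the N-terminally tagged microtubule-binding domain of MAP4. Choose moderate expression, with normal germination and no more bundling than stained wild type. Start recording before adding medium, and look for faint filaments around the vegetative nucleus within about two minutes.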